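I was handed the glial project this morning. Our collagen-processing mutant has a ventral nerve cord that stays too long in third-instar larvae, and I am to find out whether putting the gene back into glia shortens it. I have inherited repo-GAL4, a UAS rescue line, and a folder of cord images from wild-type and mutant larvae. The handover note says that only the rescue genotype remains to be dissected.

Wait, my rescue larvae will differ from those mutants in another way. They will carry repo-GAL4, a lethal insertion in a gene glia need, and one copy might stretch these cords further. If expression took that extra length back off, I would see a match with the folder and wrongly write "no rescue."

So I need two new genotypes, raised together: mutants with the driver alone (D), and mutants with that same driver chromosome plus the UAS construct (R). I will judge rescue by the difference in mean length, D − R, and its confidence interval.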